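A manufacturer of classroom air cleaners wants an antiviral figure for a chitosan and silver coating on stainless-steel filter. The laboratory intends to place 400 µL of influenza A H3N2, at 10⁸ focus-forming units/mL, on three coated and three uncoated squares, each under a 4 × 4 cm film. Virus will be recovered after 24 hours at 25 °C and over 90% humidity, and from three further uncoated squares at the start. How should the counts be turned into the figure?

Begin with what happens to the virus on each square. Let S be the log₁₀ amount recoverable per cm² at the start. Over the day, natural decay removes d logs and contact with bare steel removes a further s. The uncoated squares end at U = S − d − s.

The coated squares start with the same dose and wait equally long, but present a different surface, which removes c logs. They end at A = S − d − c.

Subtraction cancels the dose and the decay, leaving R = U − A = c − s. The result is therefore the coating's improvement over steel.

This can mislead when s is large. Human coronavirus OC43 loses about 4.5 log in a wet day on bare stainless-steel filter, against under 1 log on plastic. With that virus, a substantial c can give an R near zero, and a plastic control held for the same time is needed to separate s from d.

Here the virus is influenza A, which loses only about 1 log on the bare filter. That total includes both d and s, so there is no large steel effect to conceal the coating's activity. Plenty of virus also remains to be counted, and the ordinary calculation applies.

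1. Multiply each titre, in units/mL, by the recovery volume in mL, and divide by the 16 cm² under the film.
2. Take log₁₀ of each value and average each triplicate to obtain S, U and A.
3. Make the routine checks that replicates agree and that U is well above the detection limit.
4. Calculate R = U − A with its uncertainty. If the coated squares yield no virus, use the detection limit for A and give R as a lower bound.

Give the manufacturer R as the 24-hour wet reduction for influenza A, and credit the coating if it is clearly above zero.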